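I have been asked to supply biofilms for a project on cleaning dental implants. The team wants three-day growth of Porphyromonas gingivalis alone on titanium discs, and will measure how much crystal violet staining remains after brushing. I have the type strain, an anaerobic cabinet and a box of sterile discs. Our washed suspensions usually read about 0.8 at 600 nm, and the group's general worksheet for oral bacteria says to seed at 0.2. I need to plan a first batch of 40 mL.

A brushing test needs a film that stays on the unbrushed discs, so my main decision is how many cells to put in. The worksheet's 0.2 feels safe for a slow anaerobe. On plastic coverslips, though, this strain can form less biofilm as the inoculum rises, and sometimes none, while 0.01 establishes well through daily feeding. That trend is an unquantified observation from a single laboratory, and I cannot assume titanium behaves identically. I will start at 0.01 and check it on our discs before making the full batch.

First I will pre-reduce brain heart infusion with hemin and menadione for at least 48 hours. I will wash a 48-hour anaerobic culture once in PBS, resuspend it in that medium and read its A600.

The stock volume is the target A600 times the final volume, divided by the stock A600. For my batch, that would be 0.01 × 40 mL / 0.8, or 0.5 mL of stock with 39.5 mL of medium. For the check, I will prepare 0.003, 0.01, 0.03, 0.1 and 0.3 from each of three independent cultures.

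The discs will spend 72 hours in the cabinet, with about three-quarters of the medium exchanged each day. After one gentle PBS rinse, I will stain them and subtract the signal from a disc kept in medium alone. Retained stain will decide the density. I will back it up with species-specific qPCR on parallel discs, bearing in mind that dead cells and extracellular DNA also contribute.

If I find bare discs under cloudy medium, the cells probably grew without attaching, and my first move will be to seed fewer. Bare discs under clear medium would send me to check viability and anaerobic conditions. Should the team switch surface finish, strain, medium or growth time, I will run the density series again.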